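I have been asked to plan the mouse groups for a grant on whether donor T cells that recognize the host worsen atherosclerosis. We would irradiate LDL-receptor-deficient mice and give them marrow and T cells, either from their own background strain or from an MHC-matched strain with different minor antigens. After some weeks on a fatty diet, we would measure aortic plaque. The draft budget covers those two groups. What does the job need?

My first concern is that switching donors changes the marrow's genetics as well as the mismatch. In LDL-receptor-deficient B6 mice, mismatched BALB/b grafts can leave smaller plaques than B6 grafts run separately, although adding T cells to BALB/b marrow makes early plaques bigger. A harmful response could therefore look like a benefit. Perhaps the marrow brings its strain's resistance to atherosclerosis with it, though run variation or an effect of mismatch on recovery could also produce the gap. Labs get different results here, so I need to see the pattern in our own animals.

I will start with four groups in one cohort, giving each donor's marrow with and without that donor's T cells.

After 9 Gy, each mouse will receive five million marrow cells intravenously, and the T-cell groups will also get five million splenic T cells. From day ten, I will feed 21% fat and 0.15% cholesterol for eight weeks. Chow would leave too little lesion to work with. At the end I need plaque in the aortic root and whole aorta, along with chimerism, total cholesterol and lipoprotein fractions.

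The subtraction matters most. Within each donor, I will take mean plaque with T cells minus mean plaque with marrow alone. I can blame alloreactivity only if that increase is greater for the mismatched donor, and I will test this as the donor-by-T-cell interaction.

Next I will compare the two marrow-only groups. A difference would reveal a baseline gap without telling me whether genetics or mismatch produced it. If they match, the original direct comparison is reasonable too.

I must also word the aim carefully. BALB/b T cells raise total and VLDL cholesterol in these recipients, so extra plaque would not establish an attack on the artery itself.

I am rewriting the budget for four concurrent groups.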